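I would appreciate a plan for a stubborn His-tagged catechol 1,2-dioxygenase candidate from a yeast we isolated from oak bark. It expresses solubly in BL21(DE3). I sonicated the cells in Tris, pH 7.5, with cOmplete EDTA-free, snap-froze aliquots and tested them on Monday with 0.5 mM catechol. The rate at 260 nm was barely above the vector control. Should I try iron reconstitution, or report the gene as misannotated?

Reporting misannotation now could discard a working gene. Your inhibitor cocktail can leave under a tenth of the activity, and freezing can destroy it. Both hazards rest on one yeast enzyme, so test yours directly.

1. Label Monday's result inconclusive.
2. Divide freshly grown cells and sonicate them cold, with and without cOmplete.
3. Assay both at once, unfrozen, subtracting the vector rate.
4. Expose some inhibitor-free lysate to cOmplete at the same strength and for as long as before.

Recovery followed by renewed inhibition shows that the gene is functional. Pursue iron only if the fresh, inhibitor-free sample remains inactive.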